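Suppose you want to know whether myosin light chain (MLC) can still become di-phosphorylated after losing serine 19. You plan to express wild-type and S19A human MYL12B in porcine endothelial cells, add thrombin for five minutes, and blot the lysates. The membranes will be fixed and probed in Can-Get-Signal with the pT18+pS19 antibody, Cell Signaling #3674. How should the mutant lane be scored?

Most people would score any band as two phosphates, following the antibody's label. On these blots, however, #3674 also binds S19A carrying a single phosphate at T18. Ordinary SDS-PAGE runs the phosphorylated forms together, so nothing exposes the miscount.

Count by mobility instead. Run stimulated wild-type, S19A, T18A/S19A and vector lysates on ordinary gels and on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2. Before transfer, soak the Phos-tag gels for 30 minutes in transfer buffer with 2 mM EDTA, then for 15 minutes without it. Fix the membranes and probe in parallel with #3674 and a total-MLC antibody. The Phos-tag bands carry zero, one and two phosphates from the bottom upward, and the vector lane identifies endogenous MLC.

Native lysates cannot replace these controls, because there the antibody selects di-phosphorylated MLC. That selectivity would make sense if binding rests chiefly on pT18 and native singly phosphorylated MLC mostly carries pS19.

When the S19A signal occupies the one-phosphate position and disappears in the double mutant, score it as pT18 alone.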